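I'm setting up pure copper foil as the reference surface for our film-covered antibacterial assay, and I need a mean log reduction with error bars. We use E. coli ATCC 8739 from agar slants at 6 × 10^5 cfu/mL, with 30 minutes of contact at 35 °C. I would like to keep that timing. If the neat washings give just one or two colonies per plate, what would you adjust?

In a wet film, copper's 30-minute log reduction of this strain holds without detectable decline from about 10^5 up to 10^9 cfu/mL. At a steady reduction, a hundred times the cells leaves a hundred times the survivors, so staying dilute for fear of mutual shielding costs you measuring range.

Grow extra slants and make a suspension of 2 × 10^8 cfu/mL in 1/500 nutrient broth. Stick with slants, because cells from liquid culture are tougher on copper. Put 400 µL under a 4 × 4 cm plastic film and incubate humid at 35 °C.

Labs don't all see the same density response, so test yours. Split each replicate culture between your present and proposed densities, and expose them simultaneously with their own inert controls. Contact time changes the kill, so use a single shortened time that leaves both countable. Compare log10(control count / copper count). A difference exceeding replicate scatter means your reference value depends on density.

If they agree, return to 30 minutes and adopt the heavier inoculum as a declared modification.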